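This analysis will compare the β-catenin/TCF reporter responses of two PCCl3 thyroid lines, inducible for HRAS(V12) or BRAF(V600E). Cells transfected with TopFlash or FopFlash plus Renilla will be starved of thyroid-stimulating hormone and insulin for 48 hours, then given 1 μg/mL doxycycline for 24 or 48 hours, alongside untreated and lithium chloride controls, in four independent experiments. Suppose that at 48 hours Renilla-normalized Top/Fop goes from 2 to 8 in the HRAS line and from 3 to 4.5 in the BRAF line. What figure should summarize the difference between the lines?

The natural summary is the ratio of fold inductions, with each line compared with its own untreated baseline. Top/Fop rises 4-fold in the HRAS line (8/2) and 1.5-fold in the BRAF line (4.5/3), so the HRAS line's response is about 2.7 times as large. Dividing the final values, 8 by 4.5, would understate the difference because the lines start from different baselines.

The BRAF line could deliver weaker oncogene signalling overall, which would matter if the conclusion were that RAS reaches β-catenin through a route that BRAF lacks. The comparison here, however, is of how these two lines respond to the same induction. Unequal signalling would be one possible explanation for that difference, and it would leave the measured size unchanged.

The ratio will be calculated within each of the four experiments, using time-matched untreated controls. The four log ratios will be averaged and back-transformed to give a geometric mean and 95% confidence interval, with a one-sample t test of the log ratios against zero. The 24-hour results will be treated in the same way as a secondary comparison, and lithium chloride will show whether the reporter is responsive in each line.

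The figure to report is therefore an approximately 2.7-fold greater reporter induction in the HRAS(V12) line than in the BRAF(V600E) line at 48 hours, with its confidence interval and the underlying 4-fold and 1.5-fold responses.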